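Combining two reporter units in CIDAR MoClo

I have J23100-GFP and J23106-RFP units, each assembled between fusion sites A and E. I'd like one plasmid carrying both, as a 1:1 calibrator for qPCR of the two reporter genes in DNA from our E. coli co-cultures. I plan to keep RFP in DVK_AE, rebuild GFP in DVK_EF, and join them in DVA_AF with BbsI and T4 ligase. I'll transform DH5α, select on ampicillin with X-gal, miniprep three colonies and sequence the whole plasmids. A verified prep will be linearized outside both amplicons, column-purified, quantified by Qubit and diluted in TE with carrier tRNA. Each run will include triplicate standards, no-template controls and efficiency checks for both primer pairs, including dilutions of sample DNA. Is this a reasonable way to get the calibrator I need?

Start with whether the ends and enzymes fit. RFP released from DVK_AE carries A and E overhangs, and GFP released from DVK_EF carries E and F, so they should join in order in DVA_AF. BbsI is the right enzyme for that step, and switching from kanamycin to ampicillin selects against the donor plasmids, while X-gal flags undigested destination vector. Rebuilding GFP requires a promoter part beginning with E and a terminator ending with F, which is ordinary use of the CIDAR system.

Repeated sequence is a more plausible risk. The two promoters are closely related, and the units may share a ribosome binding site and terminator, so recombination could delete one reporter. However, DH5α is recA deficient, these repeats are short, and you are sequencing the whole plasmid from the prep you will use. That should also expose a substantial deleted subpopulation selected by expression burden. A plasmid dimer would still carry the genes in equal numbers, and unequal promoter strength is irrelevant because you are measuring DNA.

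On the measurement side, supercoiling can delay early amplification, but linearizing outside both amplicons removes that problem from the standard while keeping the targets linked. Qubit error would shift both absolute copy estimates together without changing their ratio. Carrier tRNA limits adsorption losses and enters after quantification, so it cannot inflate the reading. The EDTA in TE should be negligible at usual template volumes. Separate standard curves accommodate differences between the primer pairs, and your sample dilutions should reveal meaningful inhibition.

The remaining question is what the result represents. Reporter gene ratios equal cell ratios only if copies per cell and extraction recovery are comparable between strains. That bears on later interpretation, but it does not affect a calibrator for the genes themselves.

I would go ahead as planned. I am confident that a sequence-verified, linearized prep carries little risk of departing from the 1:1 ratio you need, and I see no reason to alter the construction.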